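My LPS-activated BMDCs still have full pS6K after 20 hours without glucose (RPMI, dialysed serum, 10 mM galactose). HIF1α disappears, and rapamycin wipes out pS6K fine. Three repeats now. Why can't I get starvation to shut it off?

Most likely the galactose is keeping mTORC1 on, so leave it out. In galactose, activated BMDCs stop making the nitric oxide that blocks their respiration, and make enough ATP to keep AMPK from inhibiting mTORC1. HIF1α still disappears because it also needs glucose through a separate, unresolved route. Your rapamycin control shows the readout works.

Activate for 8 hours in normal medium, since early activation needs glycolysis. Then compare 10 mM glucose, 2 mM glucose, 10 mM galactose and no sugar, washing twice before switching. Blot pS6K and phospho-ACC at 1, 4 and 20 hours, and check viability, since activated BMDCs making nitric oxide depend heavily on glycolysis. By 20 hours, I'd expect phospho-ACC to rise and pS6K to fall without sugar, and possibly at 2 mM.

If neither moves, check for pyruvate in the medium and residual glucose in the serum. If phospho-ACC rises but pS6K persists, LPS or GM-CSF signalling through Akt may be overriding AMPK. An hour or two without amino acids is a good fallback starvation control.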